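In almost fully sampled wolves, widening the distance within which close kin are removed from 10 to 25 km lowers sibship-based estimates of effective population size (Ne) by roughly 40%. It is usual to remove close kin sampled near each other, because oversampling families biases Ne downward. But it is unsafe to assume that the removal distance hardly matters, or that widening it can only raise Ne by leaving fewer siblings.

Remove close kin only within about one home range, starting at 10 to 15 km between samples for wolves. A workable approach is to split genotypes into five-year cohorts, choose a first-degree relatedness cutoff from simulated families (0.45 is a starting value), prune nearby kin, and run COLONY with full likelihood and monogamy. In wolves, this local pruning gives estimates close to the demographic Ne at the end of each period.

Where years of individual monitoring are available, compare your estimate with that benchmark, calculated as Ne = (kN − 1)/(k − 1 + V/k). Here N counts territorial adults, and k and V are the mean and variance of the lifetime number of offspring that establish territories. In wolves, the number of packs approximates Ne, but too roughly to choose a pruning distance.

Why wider pruning lowers Ne is unknown. It might remove neighbouring breeders. Alternatively, false sibships arising from few markers might make the estimate shrink with sample size, in which case territory size would be an unreliable guide elsewhere. The demographic comparison reveals the bias under either explanation.

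If your system differs or the estimate misses the benchmark, prune at a narrow and a wide distance, then randomly thin the narrowly pruned dataset to the size of the widely pruned one several times and re-estimate Ne. A similar drop from random thinning points to sample size, so retain more animals or add markers; a smaller drop means that which animals you remove matters, so keep pruning local.

The distance effect is established for the expanding German wolf population typed at 13 microsatellites. Linkage disequilibrium estimates there are less sensitive to distance, but run too low as the population grows. The effect is untested with large marker panels, sparse samples, stable populations and other territory sizes, so treat distance in those settings as a choice that could matter.

By default, prune kin only within about one home range, and compare the result with a demographic Ne where you have one.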